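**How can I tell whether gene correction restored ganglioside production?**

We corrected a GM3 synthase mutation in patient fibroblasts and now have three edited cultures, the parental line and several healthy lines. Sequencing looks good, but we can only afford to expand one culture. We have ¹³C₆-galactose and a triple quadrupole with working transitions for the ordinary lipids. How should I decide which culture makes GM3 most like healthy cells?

Your signal arises when cells convert labeled galactose into UDP-galactose, epimerize some into UDP-glucose, and build both sugars into lipids. Its size depends on precursor enrichment and on how fast the cells synthesize lipid.

That makes the medium your most important choice. Keep 25 mM glucose. Reducing it to avoid diluting the tracer sounds sensible, but both low-glucose and glucose-free DMEM reportedly give far less labeling, which could hide a partial rescue. The probable, untested reason is that fibroblasts need glucose for energy, ceramide and sialic acid.

1. Seed about 100,000 cells per well in 12-well plates, including the parental and healthy lines.
2. The following day, supply fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Do not starve the cells.
3. Collect all lines at several matched times from 7 to 38 hours. Extract about 30–50 µg of protein per sample with internal standards.
4. Add 6.02 per labeled hexose to each singly charged precursor. Acquire M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Labeled amino sugars are a low priority.
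5. Sum each lipid's labeled forms per milligram of protein. Counting only M+6 would understate new GM3 more than threefold.
6. Add labeled LacCer, GM3 and Gb3 together to assess supply through LacCer synthase.
7. Verify in healthy cells that label accumulates and that M+12 dominates labeled LacCer and GM3.
8. Choose the culture whose labeled GM3 best matches the healthy range, since normal lines differ.

These values show relative incorporation unless you measure precursor enrichment. The medium advice has only qualitative support and is not a proven optimum. To check it, label for 24 hours at 0, 5 and 25 mM glucose with fixed tracer, and compare both labeled amount and labeled fraction. Leave the glucose-restricted extracts undiluted, because they will probably be weaker.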